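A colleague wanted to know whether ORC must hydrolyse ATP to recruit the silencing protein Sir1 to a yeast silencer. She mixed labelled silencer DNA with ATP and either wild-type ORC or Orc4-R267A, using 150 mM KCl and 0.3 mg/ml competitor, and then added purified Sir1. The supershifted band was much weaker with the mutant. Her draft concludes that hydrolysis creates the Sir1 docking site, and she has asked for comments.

The conclusion requires equal amounts of ORC on the DNA, and this mutant is unlikely to provide them. At this stringency, ATP raises wild-type origin binding roughly sevenfold without helping R267A, even though the mutant footprints normally in gentler conditions. Less bound ORC would give less supershift with a perfectly intact docking site.

She should repeat the experiment with wild-type ORC, comparing ATP with ATPγS and confirming that little analogue is consumed. These should give similar ORC occupancy, making recruitment comparable.

She should also run both complexes without Sir1, using ATP, ATPγS and apyrase-treated nucleotide-free mixes. Occupancy is the single-ORC signal divided by that signal plus free DNA. If adding ATP leaves subsaturating mutant occupancy unchanged, the binding defect applies to her silencer. This needs checking because the evidence comes from a single origin.

Recruitment should then be expressed as supershifted DNA divided by all ORC-bound DNA. If wild type recruits Sir1 normally with ATPγS, the claim that hydrolysis creates the docking site should be removed.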